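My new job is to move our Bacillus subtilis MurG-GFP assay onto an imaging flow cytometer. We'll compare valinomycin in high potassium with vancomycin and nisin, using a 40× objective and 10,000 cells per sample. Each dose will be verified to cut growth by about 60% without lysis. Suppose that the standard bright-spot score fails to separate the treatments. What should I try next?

I might suspect inactive drugs, but the growth checks would rule that out. More to the point, I'd be summarizing a spatial pattern by its brightest part. If different injuries all concentrate a marker, that summary can agree across them however many cells I collect.

All three drugs produce large MurG foci, so poor separation could be an accurate measurement of their shared effect. I could wrongly decide that they act alike, or raise the doses until cells lyse.

The differences lie in the dimmer signal. Valinomycin clusters fluid domains, probably through MreB, keeping MurG on the membrane in large foci alongside small ones. Vancomycin removes the small foci, while nisin also produces cytosolic fluorescence. I suspect that this instrument may blur small foci into a haze, but I need to check.

I'll split cultures treated at an OD600 near 0.3 between the cytometer and a 100× microscope, sampling at 10 and 30 minutes. On both, I'll mask the large foci and score small foci and interior signal separately. If only the microscope resolves those two features, the comparison stays on the microscope.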